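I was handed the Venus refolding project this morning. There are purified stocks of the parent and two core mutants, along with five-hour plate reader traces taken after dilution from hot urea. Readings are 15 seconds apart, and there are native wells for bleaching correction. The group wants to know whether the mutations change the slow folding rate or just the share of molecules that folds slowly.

Above all, I need to fit the slowest phase separately and compare it with each protein's own maturation rate. Nobody reduced these samples, but purified stocks can apparently carry immature protein that lights up after refolding. For GFP, that typically means 10–20% of recovery near 0.02 min⁻¹, about eight times slower than proline-limited folding. I could easily report altered oxidation as a folding defect.

I'll fit three exponentials with free rates, keeping the third only where the traces justify it. Then I'll heat each stock in urea with 5 mM dithionite, dilute 100-fold into the same aerated buffer, and get kmat from a single exponential.

Wherever k3 matches kmat, I'll compare the proteins using k2 and A2/(A1 + A2), listing A3 separately as maturation. A mismatch would send me looking for aggregates or trapped intermediates. Venus matures quickly, so if kmat crowds k2, I'll fix k3 at kmat and flag the amplitudes as uncertain.

I would still only be inferring immature protein, so I'll also see whether the tail disappears without oxygen.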